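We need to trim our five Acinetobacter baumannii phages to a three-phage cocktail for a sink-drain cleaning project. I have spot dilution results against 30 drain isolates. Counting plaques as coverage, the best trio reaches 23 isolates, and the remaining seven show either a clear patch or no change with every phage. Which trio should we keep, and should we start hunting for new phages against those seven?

Maximising plaque coverage is the usual approach, but it overlooks phages that replicate on an isolate only in broth. Before choosing or hunting, culture each plaque-free pair with about 10^4 PFU/ml for three days, diluting 1:100 daily. Titre filtrates on a strain where that phage does plaque, alongside phage-only, bacteria-only and known-host controls. Carryover ends near 1 PFU/ml, so readily detectable phage with clean controls means replication, which growth curves can miss. Then rank the trios again, and measure suppression separately, because replication does not guarantee bacterial control.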